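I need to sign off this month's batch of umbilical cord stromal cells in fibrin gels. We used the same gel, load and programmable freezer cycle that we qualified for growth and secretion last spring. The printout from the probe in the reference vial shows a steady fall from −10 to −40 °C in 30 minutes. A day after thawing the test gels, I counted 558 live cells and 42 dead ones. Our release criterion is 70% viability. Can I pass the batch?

A hasty rejection of your next-day count would hold up this batch for no reason. Such counts can mislead when an unmeasured passive container cools too quickly, leaving injuries that emerge days later as death, arrested growth or weak secretion. Your reference vial, however, fell 30 °C in 30 minutes, which is the intended 1 °C/min, in an unchanged and qualified process.

Calculate viability normally, as live cells divided by all cells: 558/600 = 93%. That exceeds 70%, so file the printout with the counts and pass the batch.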